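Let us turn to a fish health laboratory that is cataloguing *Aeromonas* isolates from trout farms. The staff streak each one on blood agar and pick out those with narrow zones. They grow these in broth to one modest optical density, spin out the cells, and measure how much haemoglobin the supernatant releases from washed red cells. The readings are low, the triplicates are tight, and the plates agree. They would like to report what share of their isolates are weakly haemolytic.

What have they actually shown? They know these isolates lyse poorly on agar and at one point in growth. Matching density feels fair, but strains may become active at different densities. In the pig bacterium *Brachyspira hyodysenteriae*, an isolate can look weak on plates and at OD600 0.25, then equal a strong reference at 0.55. Tight triplicates give you no warning of that.

We don't know how common this is even in that species, and you shouldn't borrow its numbers for *Aeromonas*. So check. Draw growth curves, pick an early and a later harvest, and take independent cultures to both, with strong and weak controls matched each time.

Subtract the sterile broth absorbance from your sample, divide by detergent minus broth, and multiply by a hundred. If lysis hits the ceiling, dilute. Compare with the strong reference at each density, correcting for multiple comparisons.

Count an isolate as weak only when it clearly trails at both. If it catches up, call it strong in capacity and density dependent. If it's still rising, sample later. And remember that neither label tells you whether it makes trout sick.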